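A hasty reader would conclude that the fly gene was restored in the wrong cells, since two rescue constructs both leave a behavior defective. But both carry the same regulatory DNA fragment, which disturbs that behavior by itself, for unknown reasons. Changing the rest of the construct preserves the problem.

I also read that silencing a fly gene and cutting it in body tissues can both produce sick adults when inherited deletions are harmless. Possibly two artifacts converge on one crude symptom. In both stories, switching methods leaves the route to error open.

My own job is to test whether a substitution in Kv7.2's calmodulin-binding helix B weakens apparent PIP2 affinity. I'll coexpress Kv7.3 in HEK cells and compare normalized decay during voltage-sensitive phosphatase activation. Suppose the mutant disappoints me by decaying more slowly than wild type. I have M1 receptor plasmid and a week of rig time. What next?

Muscarinic inhibition would change the enzyme but retain depletion, my equivalent of that fragment. And persistent current is as ambiguous as sickness, since sluggish lipid exchange might produce it twice. I could abandon a correct hypothesis.

A couple of Kv7 helix mutants do resist both treatments despite apparently needing extra PIP2. So I'll spend the week measuring current density at +40 mV with and without PIP5K to raise PIP2, holding channel DNA constant and checking surface expression. Low basal current that climbs to match kinase-treated wild type would support weaker apparent affinity. Decay and recovery half-times will go in their own table, labeled kinetics.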